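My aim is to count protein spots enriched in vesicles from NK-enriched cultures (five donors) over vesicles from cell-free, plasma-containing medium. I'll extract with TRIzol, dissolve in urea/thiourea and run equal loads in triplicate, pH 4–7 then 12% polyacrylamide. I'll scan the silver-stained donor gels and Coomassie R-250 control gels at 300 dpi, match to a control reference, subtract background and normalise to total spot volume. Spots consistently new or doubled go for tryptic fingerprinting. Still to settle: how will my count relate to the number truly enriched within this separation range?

The obvious reading is that, with equal loads, triplicate gels and five donors, any spot consistently new or doubled is enriched in the culture vesicles, so my count should approximate the true number.

However, the two groups are stained differently. Silver detects roughly a nanogram per spot, whereas Coomassie R-250 needs roughly 30 to 100 ng. A plasma protein present at 10 ng in both preparations would appear on every donor gel and on no control gel, and I would score it as new. Many spots on a two-dimensional gel fall in that range.

Normalising to total spot volume can correct an overall difference in darkness, but it cannot recover undetected spots. Silver also saturates on abundant proteins and responds differently from one protein to another, which can inflate the share of weaker spots and create false doublings. Some real increases in strong spots could be hidden, but probably far fewer. Replication will reproduce the bias, since stain follows group exactly, and fingerprinting will identify a protein without showing that it is enriched.

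I need to rerun both groups with the same stain and imaging settings, preferably using a fluorescent stain with a wide linear range, before picking spots.

The obvious reading does not hold. **As planned, my count will very likely overestimate the number truly enriched, potentially by a large margin.**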